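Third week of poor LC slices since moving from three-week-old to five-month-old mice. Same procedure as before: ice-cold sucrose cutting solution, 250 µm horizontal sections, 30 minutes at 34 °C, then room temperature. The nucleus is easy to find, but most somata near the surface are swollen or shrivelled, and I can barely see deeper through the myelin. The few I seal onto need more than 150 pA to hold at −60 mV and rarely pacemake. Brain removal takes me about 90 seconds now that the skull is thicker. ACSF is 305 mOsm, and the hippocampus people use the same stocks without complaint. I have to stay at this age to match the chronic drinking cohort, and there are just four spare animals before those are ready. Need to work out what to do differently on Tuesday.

My best bet is cutting damage in older tissue, so on Tuesday I'll switch to NMDG protective recovery, using one mouse.

1. I'll perfuse under deep anaesthesia with 25 ml of cold, carbogenated NMDG-HEPES solution (pH 7.3 to 7.4, 300 to 310 mOsm), making the slow removal less costly.
2. I'll cut slowly in it with a fresh blade, at 200 µm for visibility.
3. Slices get 10 to 12 minutes in NMDG at 34 °C, then an hour in room-temperature HEPES holding ACSF.
4. I'll patch 30 to 60 µm deep under infrared optics at 32 °C, looking for pacemaking and holding currents under about 50 pA.

If cells remain poor, mouse two gets gradual sodium reintroduction during warm recovery (Ting's age-matched schedule), leaving two to confirm the better method.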